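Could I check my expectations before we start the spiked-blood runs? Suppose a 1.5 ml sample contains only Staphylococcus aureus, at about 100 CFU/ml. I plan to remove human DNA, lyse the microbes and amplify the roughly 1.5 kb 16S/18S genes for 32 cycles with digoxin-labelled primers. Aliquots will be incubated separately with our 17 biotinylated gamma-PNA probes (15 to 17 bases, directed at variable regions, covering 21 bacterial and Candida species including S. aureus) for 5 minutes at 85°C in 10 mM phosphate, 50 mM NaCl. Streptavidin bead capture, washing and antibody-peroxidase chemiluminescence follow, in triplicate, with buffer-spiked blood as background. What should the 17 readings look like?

Gamma-PNA binds tightly enough to invade double-stranded DNA, and 85°C in low salt helps open the duplex while strongly penalising mismatches. Light appears only when a biotinylated probe tethers a digoxin-labelled amplicon to a bead. Your sample holds about 150 CFU, each cell carrying five or six 16S copies, so even with extraction losses, 32 cycles should give ample product.

Could the other probes catch that product too? They would need a nearly perfect match somewhere in the S. aureus amplicon. Any probe for other staphylococci would come closest, but in just 15 to 17 bases chosen from a variable region, even one or two mismatches cost a lot of binding at this temperature. Each probe also has its own aliquot, and there is no second organism whose weak signal could be hidden.

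So I'd expect one clear positive, the S. aureus probe, well above background in all three replicates. The other 16, including the Candida probes, should sit at or near the buffer-spiked blood readings.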